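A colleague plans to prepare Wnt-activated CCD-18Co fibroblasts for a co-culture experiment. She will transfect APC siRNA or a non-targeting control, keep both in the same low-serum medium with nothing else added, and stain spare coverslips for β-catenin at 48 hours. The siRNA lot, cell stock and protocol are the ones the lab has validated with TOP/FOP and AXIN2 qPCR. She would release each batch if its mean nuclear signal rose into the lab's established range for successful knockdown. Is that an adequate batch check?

Yes, the plan is adequate. Bright nuclei can mislead in this line when the stimulus is TGFβ, which after 48 hours can leave more β-catenin throughout the cell with no gain in canonical Wnt transcription. That finding varies from lab to lab, so a TGFβ experiment would need its own check, using the ratio of nuclear to cytoplasmic signal together with a transcriptional readout.

Her stimulus is APC knockdown. It disables the machinery that destroys β-catenin, brightens nuclei and activates the pathway, and the link to transcription is already confirmed for these reagents and cells. The stain only has to show that a familiar transfection worked again.

She should process knockdown and control coverslips side by side, using the acquisition settings on which the established range was based. She should then draw nuclear masks from DAPI, subtract the signal in secondary-only nuclei, and compare each batch with its own non-targeting control. Batches that reach the range can go into co-culture, and any that fall short should be replaced with a fresh transfection.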